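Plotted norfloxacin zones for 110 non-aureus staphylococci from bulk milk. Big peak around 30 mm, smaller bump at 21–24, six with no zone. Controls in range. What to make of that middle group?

My first guess is a different species with naturally smaller zones. Bulk milk yields a mixture of staphylococci and former staphylococci, such as Mammaliicoccus sciuri, whose baseline fluoroquinolone susceptibility differs. The other serious possibility is acquired resistance, often low-level, from a first-step target mutation or efflux. Passing the EUCAST 17 mm screen does not exclude that. If any prove to be S. pettenkoferi, whose zones are normally around 36 mm, a zone in the low 20s can even mean outright levofloxacin resistance, which needs an MIC to confirm.

1. Identify the isolates by MALDI-TOF and replot by species. If the bump consists of species absent from the main peak, it is probably their normal distribution, but check their usual zone sizes. If one species appears in both, suspect acquired resistance.
2. Check farm and test date, since one repeatedly sampled clone or a day of heavy inocula can make a bump. Retest a few from pure cultures beside main-peak isolates.
3. Run ciprofloxacin and levofloxacin MICs (or enrofloxacin for veterinary relevance) on the middle group, the six with no zone and about ten from the main peak, matching species where possible. A consistent rise of fourfold or more within a species supports acquired resistance.
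4. If it is still unclear, or you plan to publish, sequence gyrA and grlA (parC) in a few from each group.

Meanwhile, keep the middle group separate in your analysis and don't count it as resistant or susceptible yet. The six with no zone are presumptively resistant, once you have confirmed that they are staphylococci.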